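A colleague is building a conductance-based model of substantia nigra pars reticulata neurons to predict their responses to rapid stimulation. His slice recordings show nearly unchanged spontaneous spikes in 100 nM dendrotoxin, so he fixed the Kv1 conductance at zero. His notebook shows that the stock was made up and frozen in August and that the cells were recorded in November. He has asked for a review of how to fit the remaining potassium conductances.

The zero needs justification before anything else is fitted. Dendrotoxin may lose activity within weeks even when properly frozen, and this stock was about three months old. If block failed, the fit will assign any real Kv1 current to other channels, and the stimulation predictions will inherit the error.

He should perfuse leftover toxin through the original system and check that it increases spontaneous inhibitory currents in Purkinje cells. A response supports November's recordings. Otherwise, he should record again with fresh, verified toxin within about four weeks of dissolving it. That deadline is only loosely supported, so the activity check counts for more.

Freely firing cells can also hide the effect, because depolarization inactivates sodium channels and offsets a threshold drop of perhaps 1.5 to 4 mV. He should block fast synaptic transmission, restore the control interspike voltage with steady current, and read threshold at 10 V/s from at least 50 averaged, peak-aligned spikes.

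He can then fit the model across the Kv1 values compatible with his confidence intervals. Meanwhile, that conductance should remain free.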